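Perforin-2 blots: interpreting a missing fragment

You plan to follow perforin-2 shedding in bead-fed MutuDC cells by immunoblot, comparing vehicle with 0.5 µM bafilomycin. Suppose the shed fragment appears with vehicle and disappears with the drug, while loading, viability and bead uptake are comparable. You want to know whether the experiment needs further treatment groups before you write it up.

Extra groups matter when a process survives bafilomycin. Saporin escape does so in MutuDCs, where slight acidification lingers, although ammonium chloride abolishes that readout. This differs across labs, so test both drugs and your own phagosomes' pH whenever you face such a null result.

Your fragment disappears, which leaves no surviving activity for leftover acidity to explain. Quantify the band against your loading control across replicates as usual. Keep the two-group design, and report that bafilomycin blocks shedding, consistent with a need for acidification.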